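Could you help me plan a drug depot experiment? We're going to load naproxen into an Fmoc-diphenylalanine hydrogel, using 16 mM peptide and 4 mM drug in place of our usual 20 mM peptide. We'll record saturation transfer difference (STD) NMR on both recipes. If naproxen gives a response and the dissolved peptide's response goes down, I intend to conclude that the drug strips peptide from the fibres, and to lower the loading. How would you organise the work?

The customary reading treats one signal appearing while another falls as competition, but a guest can also join a self-assembled network. In phenylalanine gels with amino acid additives, gelator STD falls whether stiffness increases, decreases or stays put. Whether peptide gels carrying drugs do likewise is unknown, so check before sacrificing loading.

1. Make a drug-free gel at 16 mM peptide. This matters most, because your present comparison changes both peptide and drug. Prepare it alongside the loaded gel in D₂O, with the same pH and ageing time, for example 24 hours.

2. Measure dissolved peptide in both by integrating its solution proton peaks against a coaxial standard. Start with a 10-second recycle delay.

3. Record STD at 298 K with saturation times from 0.25 to 6 seconds. Irradiate where only the network resonates, trying 0 ppm first, and use 40 ppm for the reference intensity I₀.

4. Calculate STD = (I₀ − Isat)/I₀ and fit STD(t) = STDmax[1 − exp(−kt)]. Compare initial slopes, STDmax × k, to limit relaxation and rebinding bias.

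5. Read the peptide slopes alongside the dissolved amounts. If the slopes match within about 10%, treat the fall from the 20 mM recipe as dilution or noise. If the loaded gel has a lower slope and more dissolved peptide, test for softening. If its slope is lower without more dissolved peptide, net stripping is unlikely.

6. Locate the drug by carbon-13 cross-polarisation magic angle spinning on wet gel, starting with 8.5 kHz spinning, 2 ms contact and a 20-second recycle delay. Broad naproxen peaks with STD comparable to the peptide's support incorporation. Weak STD without such peaks suggests surface contact. Drug crystals are rigid too, so look for extra powder diffraction reflections.

7. Measure both gels by rheology, since incorporation need not stiffen them. If the loaded gel releases peptide and is too soft for your depot, try a lower loading first.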